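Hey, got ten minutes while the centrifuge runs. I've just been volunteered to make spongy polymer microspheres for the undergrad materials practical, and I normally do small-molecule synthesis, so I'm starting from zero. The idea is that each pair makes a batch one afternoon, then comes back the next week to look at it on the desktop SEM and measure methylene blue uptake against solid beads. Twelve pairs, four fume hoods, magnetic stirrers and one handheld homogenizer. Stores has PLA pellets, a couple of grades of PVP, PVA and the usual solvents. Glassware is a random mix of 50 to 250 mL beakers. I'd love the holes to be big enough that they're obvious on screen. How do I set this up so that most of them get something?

I'd use an oil-in-water emulsion with PVP as a leachable porogen, on magnetic stirrers. That gives large, easily handled beads and avoids a homogenizer queue.

The day before, dissolve PLA at 5% w/v in dichloromethane, one stock plain and one with PVP (K30 if available) at about 30% of the PLA mass. Make 1% PVA by heating to 85 to 90 °C, then cool it.

Each pair drips 1 mL of stock into 50 mL of PVA at around 600 rpm, then stirs uncovered for two to three hours, three pairs per hood. Have them measure both volumes, because too little or too much oil can shrink the pores, possibly by hardening the beads too early or letting PVP escape. Give everyone the same size of beaker, ideally 100 mL, because geometry affects bead size and hardening. Let the beads settle or filter them, wash three times, soak overnight in water, and air dry. Make the solid controls yourself from the plain stock.

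Pilot it first with 15, 30 and 50% PVP in both grades, and pick by SEM, cutting some beads open. The 2% oil-to-water ratio suits the related polymer PLGA but may shift for your recipe, so also try your best stock at 0.75, 1.25 and 1.5 mL. If the holes are still small or hidden, homogenize 0.4 mL of 5% ammonium bicarbonate into 2 mL of plain stock just before pouring. That usually gives larger, open pores.

For uptake, try 20 mg of beads in 3 mL of 5 mg/L methylene blue, read at 664 nm. Prewet with dilute ethanol and rinse, and check that the difference is measurable, since PLA binds modestly. Keep a good pilot batch as a spare.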